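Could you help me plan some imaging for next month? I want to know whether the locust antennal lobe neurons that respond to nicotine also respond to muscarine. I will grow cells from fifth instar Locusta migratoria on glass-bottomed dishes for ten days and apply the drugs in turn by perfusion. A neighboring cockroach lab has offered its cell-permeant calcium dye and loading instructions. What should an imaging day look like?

The most important decision comes before that day: order Cal-520 AM. Several of the usual AM ester indicators produce little usable signal in the cytosol of cultured migratory locust neurons. Success in cockroaches is no assurance, and you could get flat traces from cells that respond to both drugs. I suggest Cal-520 because it gives clear cholinergic responses in your preparation, though that is working experience and not a head-to-head result.

1. Rinse the cultures for 10 minutes in L15 buffered with 10 mM HEPES at pH 7.3.
2. Incubate them in the same medium with 8 µM Cal-520 AM for 90 minutes at 30 °C, then replace it with dye-free medium.
3. Record a baseline and a vehicle application. Apply the two agonists with washout between them, reversing their order in alternate dishes.
4. Keep recording and add the ionophore calcimycin at 5 µM in calcium-containing medium. Do this last in every dish.
5. Classify only cells that clearly respond to calcimycin. Their dye demonstrably reports calcium, but it might still miss a weak transient, so describe negatives as having no detected response.

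If you would like to use the donated dye, test it first. Prepare sister dishes with that dye, Cal-520 or no dye. Wait the length of a normal session, then give each vehicle, 10 µM carbachol and calcimycin. A dye passes when its fluorescence is diffuse and both responses stand clearly above the vehicle and unloaded controls. Keep the donated dye if it passes and reveals roughly as many responders as Cal-520. Otherwise take Cal-520, provided it passes. Should both fail, inspect loading, cell health, reagents and optics, since the test does not tell you why a dye failed.

For next month, the simplest course is to book the experiment with Cal-520 AM and calcimycin.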